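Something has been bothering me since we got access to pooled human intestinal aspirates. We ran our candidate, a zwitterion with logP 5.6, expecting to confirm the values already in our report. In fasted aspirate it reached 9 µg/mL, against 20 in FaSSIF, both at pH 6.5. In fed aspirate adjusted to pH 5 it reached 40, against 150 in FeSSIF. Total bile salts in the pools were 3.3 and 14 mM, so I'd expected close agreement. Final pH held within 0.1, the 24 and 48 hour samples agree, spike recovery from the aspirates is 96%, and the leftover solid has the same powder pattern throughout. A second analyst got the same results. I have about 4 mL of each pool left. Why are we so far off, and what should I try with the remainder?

Your results look sound, and my best bet is fatty acids, which aspirates contain and both media lack. They can lower a lipophilic zwitterion's solubility under both your conditions, possibly by altering micelle charge.

That may not hold for every compound, so test it before using any aspirate. Add oleic acid and cholesterol to FaSSIF (0.53 and 0.027 mg/mL) and FeSSIF (6.5 and 0.72 mg/mL) at unchanged pH, and look for a drop towards your aspirate values. Then use the pools:

- Use 0.2 mL of each for enzymatic free fatty acid and phospholipid assays, then test synthetic media matched to them.
- Measure fed solubility at pH 6.5, where the gap may reverse.
- If phospholipid is low, top up 1 mL with lecithin to 0.75 mM (fasted) or 3.75 mM (fed) and see whether the gap closes.
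- Assay fed supernatant for bile salts and phospholipid before and after acidification, which may remove drug-bearing lipid. If they drop, repeat at native pH.

If nothing explains it, profile the bile acids by LC-MS, since the media contain only taurocholate. Freeze the remainder at −80 °C. Report both datasets and fit them separately in any model, as FaSSIF may overpredict fasted exposure.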